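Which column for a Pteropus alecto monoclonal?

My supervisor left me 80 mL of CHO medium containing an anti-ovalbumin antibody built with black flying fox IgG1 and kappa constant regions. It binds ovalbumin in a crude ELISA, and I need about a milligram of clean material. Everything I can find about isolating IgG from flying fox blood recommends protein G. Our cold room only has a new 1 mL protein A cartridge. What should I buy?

Most people would copy the blood protocols and order protein G, but your cartridge should do the job. Those protocols describe polyclonal serum IgG. You have a single subclass, and recombinant black flying fox IgG1 comes off either resin as functional antibody. Other subclasses might explain the serum preference, though that remains unproven.

Filter the medium and run it over protein A, collecting everything that passes through. Rinse with 25 mM Tris, 25 mM NaCl, pH 7.4, then release the antibody with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise straight away and dialyse into PBS. G would usually mean dropping to pH 2.7, so it isn't automatically safer.

Put the input, flow-through and eluate on a gel or blot and follow the roughly 50 kDa heavy chain. Cells often secrete spare light chain, so don't panic about 25 kDa material passing through. The evidence doesn't guarantee equal yields on both resins, but spend money only if plenty of intact IgG escapes without the cartridge being overloaded.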